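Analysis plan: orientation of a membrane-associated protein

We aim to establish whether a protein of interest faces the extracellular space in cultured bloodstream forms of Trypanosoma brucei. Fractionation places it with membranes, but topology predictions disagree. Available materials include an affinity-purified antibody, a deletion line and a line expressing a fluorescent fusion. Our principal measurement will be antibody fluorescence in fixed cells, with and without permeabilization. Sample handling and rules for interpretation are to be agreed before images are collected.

The primary analysis will use cells that are chilled, washed and only then fixed at 0°C. Fixing at growth temperature could leave an external protein undetectable, probably because the variant surface glycoprotein (VSG) becomes cross-linked above it. Permeabilization would not help, since extracting lipid leaves that protein mesh behind. We will also avoid fixing at room temperature, which may reduce the signal.

Preparation will begin with the centrifuge at 4°C and both buffer and 6% paraformaldehyde on ice. The buffer will be PBS, pH 7.5, with 40 mM sucrose and 10 mM glucose, the latter to discourage VSG shedding. Cells leaving the incubator will immediately receive five volumes of buffer. They will be spun down, washed cold to clear serum and gently resuspended in ice-cold buffer. One volume of fixative will bring them to 3% for 10 minutes at 0°C. After two cold washes, they will be settled on poly-lysine, blocked for one hour in 5% BSA with 0.1 M methylamine, and stained at room temperature.

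A matched sample will be fixed at 37°C. Both samples will be examined with and without 0.1% Triton X-100 under identical acquisition settings, and interpreted as follows.

| Conditions giving signal | Suggested epitope position | Control |
|---|---|---|
| All four | Exposed on the surface | VSG |
| Triton only, at either temperature | Internal | Tubulin |
| Cold fixation only, even without Triton | External, beneath the coat | ISG-70 |

We will not interpret a negative result unless ISG-70 stains in the cold-fixed sample, because the other two controls cannot reveal masking. The deletion line will test specificity, and the fusion, which needs no antibody access, will test for redistribution on chilling.

The temperature effect has only qualitative support from two proteins, so our target may behave differently. We will report surface exposure only after confirmation by non-penetrating labelling, and will not infer that antibodies reach the protein on living cells.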